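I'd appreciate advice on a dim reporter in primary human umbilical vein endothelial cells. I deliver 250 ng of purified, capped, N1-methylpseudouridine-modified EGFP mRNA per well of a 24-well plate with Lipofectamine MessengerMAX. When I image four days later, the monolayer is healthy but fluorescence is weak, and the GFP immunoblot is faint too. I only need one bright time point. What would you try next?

Look earlier. Weak expression in these cells can reflect innate DNA sensing when you lipofect a plasmid, and that is when a day of TBK1/IKKε inhibition with MRT67307 is useful. You are delivering modified mRNA, so there is no plasmid to activate cGAS and no reason to add that treatment. Expression from mRNA commonly peaks within a day or two and then fades. Image at 12, 24 and 48 hours, and choose the brightest point. If all are dim, check RNA integrity and titrate the RNA and lipid as usual.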